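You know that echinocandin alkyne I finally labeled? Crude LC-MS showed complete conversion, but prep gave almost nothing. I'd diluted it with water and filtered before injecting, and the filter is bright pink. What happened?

Your product is most likely on the filter, so don't throw it away. Echinocandins have a greasy tail, and adding a dye often lowers their water solubility further. Diluting with water probably precipitated the conjugate or drove it onto the membrane. Excess free dye can also turn a filter pink, but together with the empty prep run, the color is encouraging.

Push 0.5–1 mL of methanol slowly through, let it soak for a few minutes, and repeat until the washes are colorless, collecting into glass. Follow with a little DMSO if color remains. That is fine for PTFE, nylon or regenerated cellulose in a polypropylene housing, but DMSO attacks PES, PVDF and cellulose acetate, so stick to methanol for those. Rinse the syringe and dilution tube too. If the membrane stays pink, cut it out and sonicate it briefly in fresh solvent. Keep everything dark and avoid heat or base, which opens the echinocandin ring.

Run LC-MS on the extract and any leftover filtrate. Conjugate in the extract settles it. If you find only free dye and the filtrate contains product, suspect the column, and wash it with 95% acetonitrile, then isopropanol, collecting anything pink. Check the solvent front too, if you kept it. If neither sample contains product, look for degradation, particularly a peak at +18, and reinject any remaining crude. Complete loss of alkyne only counts if the conjugate peak was substantial.

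For the next injection, dissolve the material in a little DMSO and dilute only as far as it stays clear, probably keeping at least 50% organic solvent. Test that on a few microliters first. Centrifuge instead of filtering, and treat any pink pellet as product. Start the gradient at around 30–40% acetonitrile with 0.1% formic acid, guided by your analytical run, and keep injections small so the strong solvent doesn't carry the sample straight through. Inject a tenth first, and commit the rest once you've seen it come off.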